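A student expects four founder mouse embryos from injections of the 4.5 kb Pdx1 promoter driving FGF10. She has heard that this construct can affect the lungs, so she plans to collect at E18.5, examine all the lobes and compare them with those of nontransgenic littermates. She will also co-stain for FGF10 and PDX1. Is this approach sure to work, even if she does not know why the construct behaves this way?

The important detail is that she has only four founders, each with about an even chance of malformed lungs.

**1. Is she certain to see the defect?**

No, although her odds are good. The construct is active in lung, but the probability of at least one affected founder is 1 − (1 − p)^n. Taking p as one half and the founders as independent, four give about 94% and five about 97%. Collecting at E18.5 avoids losing animals to deaths around birth. Examining all lobes matters because the defect is sometimes restricted to one, which a single sample could miss.

**2. What must she do for a dependable result?**

She should genotype the embryos and keep lung, pancreas, stomach and duodenum from each founder and from nontransgenic littermates. She should inspect each lobe for enlargement and widely spaced terminal branches, then process it individually. Transgene-specific RT-PCR and in situ hybridization will confirm local production, which staining for a secreted protein cannot do. Sections are needed at several levels, because expression peaks in lone cells or small clusters. Only the littermates count as negatives, since a transgenic lobe that appears normal and lacks detectable transgenic protein may have been exposed before collection.

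**3. Does success depend on the mechanism, and will co-staining reveal it?**

The answer to both is no. Normal lung buds show weak, brief PDX1 staining. The likely explanation is that the promoter is active in those early progenitors and FGF10 maintains them, thereby keeping the transgene on. Alternatively, the fragment could lack repressor elements and be active in lung with any cargo. Co-staining shows where the two proteins overlap, but cannot tell expression that persisted from expression that was newly induced.

Her sampling and controls work under either explanation. She should go ahead, add the RNA assays, and report any lung expression without claiming to have proved its cause.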